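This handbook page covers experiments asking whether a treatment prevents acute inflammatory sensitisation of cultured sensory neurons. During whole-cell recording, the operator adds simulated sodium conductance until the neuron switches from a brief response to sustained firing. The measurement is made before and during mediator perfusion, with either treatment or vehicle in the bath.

1. Patch transiently spiking somata larger than 30 µm. Mediators roughly halve their conductance requirement, whereas small putative nociceptors are already near repetitive firing and shift little.
2. Confirm this in a vehicle pilot, because the supporting data are sparse.
3. Determine each condition's own rheobase, then the least conductance per capacitance giving more than three spikes there, rechecking rheobase as you go. Fixed stimuli measure something else.
4. Enter zero when mediators alone suffice, since discarding those cells hides strong responses.
5. Compare before-minus-during differences, adjusting for baseline, because log ratios fail at zero.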